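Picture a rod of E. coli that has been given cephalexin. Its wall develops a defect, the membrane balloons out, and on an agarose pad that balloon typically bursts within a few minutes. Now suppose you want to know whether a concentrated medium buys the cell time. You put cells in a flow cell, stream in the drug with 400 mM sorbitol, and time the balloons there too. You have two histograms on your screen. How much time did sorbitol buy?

Subtracting one average from the other would hand sorbitol the credit for whatever the stream did. Remember that tension is pressure times radius over two. While the balloon stays on the cell, it swells until it fails. But even a mild current can pull it free, and then it just sits there, no longer swelling. Your stopwatch keeps running, although the cell may already be dead.

So you need another histogram, from the same flow cell, speed, drug and medium change, with the sorbitol left out. That is your comparison.

You also need another column in your notebook. Did the balloon burst while attached, or did it come off first? Look for a gap, or for movement apart from the cell. Those are competing outcomes. Tell your reader what fraction came off, and show the times both ways, because quietly removing them selects against long lives.

We don't yet know how much of the slowing this explains. Trace the radii of your longest survivors, and see whether growth ends when they separate.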